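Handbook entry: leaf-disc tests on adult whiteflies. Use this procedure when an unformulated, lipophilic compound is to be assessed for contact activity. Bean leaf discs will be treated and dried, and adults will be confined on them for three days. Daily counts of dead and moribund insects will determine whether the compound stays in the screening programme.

1. Put 0.01% Tween-80 in doses and controls by default. Without surfactant, a working compound can look inactive even at high doses.
2. In the first cohort, test a moderate and a high dose with and without it, each against its own vehicle control. The more than hundredfold gain on leaves is established for VU041 in adult Asian citrus psyllids, so whiteflies need checking.
3. Retain it for better kill, omit it when both preparations work equally well, and lower or replace it if it kills controls.
4. Never reject a compound on surfactant-free discs alone.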